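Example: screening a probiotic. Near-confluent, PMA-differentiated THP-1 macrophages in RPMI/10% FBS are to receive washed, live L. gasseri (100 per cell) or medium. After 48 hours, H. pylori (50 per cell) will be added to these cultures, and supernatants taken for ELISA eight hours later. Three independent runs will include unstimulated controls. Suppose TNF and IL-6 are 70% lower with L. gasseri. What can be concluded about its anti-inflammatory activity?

If this result proved wrong, I would look first at the 48-hour preincubation. Washing removes existing acid, but live L. gasseri keeps fermenting. You are adding roughly tens of millions of bacteria per millilitre to medium that near-confluent macrophages are also consuming. RPMI contains about 11 mM glucose, enough to yield about 22 mM lactic acid against about 24 mM bicarbonate. Substantial acidification and glucose depletion are therefore likely, even with limited bacterial growth.

With no medium change, H. pylori then meets macrophages that may be acid-suppressed, starved or dead. That could readily account for a 70% fall in both cytokines. Your unstimulated controls would look fine, because healthy resting cells and dead cells both release almost none.

You can conclude that cytokine output fell, but not that L. gasseri has specific anti-inflammatory activity. I think medium exhaustion and cell injury are the likelier explanation. Measure pH, glucose and macrophage viability at 48 and 56 hours, using microscopy because bacteria can confound metabolic assays. Then repeat with a shorter exposure or lower dose, fresh medium before challenge, and a lactic-acid control matched for pH. Suppression that persists in equally viable cells at normal pH would support your claim.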